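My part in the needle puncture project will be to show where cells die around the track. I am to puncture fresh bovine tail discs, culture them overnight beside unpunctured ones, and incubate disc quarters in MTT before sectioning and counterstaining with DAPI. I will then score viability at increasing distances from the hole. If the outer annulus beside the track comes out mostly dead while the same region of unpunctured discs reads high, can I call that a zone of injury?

Most living cells in bovine outer annulus fail to turn green when the tissue goes directly into Calcein AM and ethidium homodimer-1. The damaged cells still turn red, so a healthy sample scores as nearly all dead. That is why pieces intended for those dyes get a collagenase treatment first, and it comes to mind because I will be scoring the same tissue.

My readout, though, is MTT with DAPI. Nothing in my count depends on calcein. MTT marks metabolically active cells in bovine annulus without any digestion, and DAPI shows the nuclei of cells that have made no formazan. Quarters also preserve the layout of the disc, which I need for measuring distance from the track.

So the plan stands. I will stain the quarters undigested, section them, and express formazan-positive cells as a percentage of all cells in each distance band. If viability is low beside the track and high in the unpunctured discs, I will report a zone of puncture injury and give its width.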